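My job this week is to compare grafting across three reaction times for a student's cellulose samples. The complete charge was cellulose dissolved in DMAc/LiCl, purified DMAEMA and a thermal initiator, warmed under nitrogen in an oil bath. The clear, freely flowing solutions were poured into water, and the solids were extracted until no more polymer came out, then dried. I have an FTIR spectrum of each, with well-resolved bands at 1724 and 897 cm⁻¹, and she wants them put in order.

Could insoluble PDMAEMA be inflating the ester band? That happens when a divinyl crosslinker creates microgel, which becomes embedded as water regenerates the cellulose and so has to be spun out beforehand. This charge contained no crosslinker, and the clear solutions are consistent with that. Ungrafted polymer here consists of soluble chains, which the extraction was suited to remove. I will use the spectra as they are, divide the baseline-corrected intensity at 1724 cm⁻¹ by that at 897 cm⁻¹, and order the three samples by this relative index.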